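Can a tidy assay hide the response it was built to measure?

Mouse pups about thirteen days old may freeze on perfectly clean bedding instead of approaching their mother, probably because the surroundings are unfamiliar. Mix in some bedding from their home cage and they will move off towards her.

A mutant of the force-sensing channel PIEZO1 can seem to ignore the drug Yoda1 at rest. Stretch the membrane and the drug strongly prolongs its current, possibly because force uncovers another binding site. Both simplified tests omit a circumstance that the response needs.

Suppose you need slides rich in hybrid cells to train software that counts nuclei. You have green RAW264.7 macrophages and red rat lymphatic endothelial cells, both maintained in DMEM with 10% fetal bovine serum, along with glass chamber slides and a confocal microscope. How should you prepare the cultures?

Like the clean cage or the unstretched membrane, maintenance medium lacks the circumstance that brings out the response, and it will leave your training set nearly empty of hybrids. Here, however, the remedy is to take something away. Withdrawing serum, which may imitate tissue stress, raises double positives from under 2% to roughly 30% of red cells. Use serum for attachment only.

1. Coat the slides with 0.2% gelatin.
2. Seed macrophages and endothelial cells at 1:2.5, close enough to touch, in DMEM with 5% serum overnight.
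3. Wash three times with calcium- and magnesium-free DPBS.
4. Add low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA and no growth factors.
5. Image after five serum-free days, accepting as hybrids only cells with both colours throughout the cytoplasm and multiple intact nuclei.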